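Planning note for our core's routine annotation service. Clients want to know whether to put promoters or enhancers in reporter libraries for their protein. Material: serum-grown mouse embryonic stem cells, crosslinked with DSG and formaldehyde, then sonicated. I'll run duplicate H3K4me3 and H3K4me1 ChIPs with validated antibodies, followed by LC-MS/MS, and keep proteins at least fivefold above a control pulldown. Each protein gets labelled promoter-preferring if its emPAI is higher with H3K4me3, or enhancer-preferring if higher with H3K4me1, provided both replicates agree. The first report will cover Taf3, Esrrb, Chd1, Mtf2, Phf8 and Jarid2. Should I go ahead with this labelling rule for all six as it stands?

Your rule needs emPAI to reflect how much protein accompanies each mark, and each mark to stand for one kind of element. Validated antibodies and the fivefold cutoff deal reasonably with nonspecific recovery. Although emPAI is coarse, comparing a protein with itself cancels much of its bias, and requiring agreement between replicates removes some chance calls.

The weaker step is equating H3K4me1 with enhancers. That mark also flanks promoters and occurs at weakly active and bivalent ones, while an H3K4me3 pulldown is weighted towards highly active promoters. A protein that favours quiet promoters could therefore be more abundant in your supposed enhancer sample.

This is little threat to Taf3, Phf8 and Chd1, which concentrate at active, H3K4me3-rich promoters. Esrrb mainly binds distal elements, so an enhancer call would fit its biology.

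Mtf2 and Jarid2 are different. They are PRC2 accessory subunits, concentrated in serum-grown stem cells at CpG islands around bivalent developmental promoters. These regions carry modest H3K4me3, often in narrow peaks within broader Polycomb domains that also carry H3K4me1. Your H3K4me3 material will be dominated by promoters with little PRC2, whereas the H3K4me1 antibody can recover fragments across those domains, helped by double crosslinking. Both proteins could thus score higher with H3K4me1 while sitting at promoters. The association would be real and reproducible, so it would pass both your control and replicate filters. I can't be sure which way their ratios will fall, but an H3K4me1 excess would not distinguish enhancers from bivalent promoters.

I wouldn't apply the rule unchanged to all six, because it runs a substantial risk of sending the Mtf2 and Jarid2 clients to the wrong library. Use it for the other four. For these two, report the mark preference and base the library advice on where existing ChIP-seq peaks in serum-grown cells lie relative to transcription start sites, which I expect to favour CpG-island promoters.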